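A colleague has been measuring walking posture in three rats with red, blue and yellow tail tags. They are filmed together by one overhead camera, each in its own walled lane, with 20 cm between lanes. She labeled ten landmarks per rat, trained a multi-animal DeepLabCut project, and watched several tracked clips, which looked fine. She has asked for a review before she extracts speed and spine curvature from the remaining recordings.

Her choice of project is sound, and she should continue with it.

A fixed group of tagged animals does raise a question. When bodies touch or overlap, multi-animal DeepLabCut struggles to assemble points into individuals and follow them. It drops keypoints and swaps identities, and further labeling does little. In that situation, a single-animal project with parts such as `red_nose` and `blue_nose` can recover more correct points.

These rats, however, occupy separate lanes 20 cm apart and are seen from above. One can never touch or cover another, so assembly and linking are straightforward. Rebuilding the project with 30 individually named parts would offer little, and could add misplaced points.

She can finish with the ordinary checks:

1. Hand-label frames from recordings that were not used in training, covering every lane and including turns and rears.

2. Set a distance tolerance tight enough for the curvature measurement. Accept a prediction only if it falls within that distance and belongs to the right rat and landmark.

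3. Divide the accepted points by all hand-labeled points to see how much of the pose is recovered. Divide them also by the predicted points to see how trustworthy the output is. The first figure should guide her, since it accounts for missing points.

4. Look separately at position, landmark and identity errors. Identity is easy to verify here, because each track should remain in one lane.

5. If a posture is poorly tracked, add examples of it and retrain until held-out accuracy stops rising.

6. Analyze the remaining videos, stitch the tracklets into three tracks, and inspect abrupt jumps or unlikely body lengths.

Once those checks are satisfactory, she can calculate speed and curvature from the multi-animal output as she intended.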